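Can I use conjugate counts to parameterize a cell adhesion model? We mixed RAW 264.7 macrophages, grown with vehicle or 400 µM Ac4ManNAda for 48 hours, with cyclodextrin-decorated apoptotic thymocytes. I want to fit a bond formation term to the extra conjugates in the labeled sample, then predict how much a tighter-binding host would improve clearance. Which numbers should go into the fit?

Fit the bond term to a difference measured within the labeled macrophages: conjugates with decorated thymocytes minus conjugates with undecorated ones. Preblocking decorated targets with amantadine should remove much of it, though reversible blocking can leave a remainder.

Your present difference includes a change in the macrophages themselves. The adamantane sugar elevates CD11b and drives CD86 and F-actin about as high as LPS does, with no cyclodextrin required. A tighter host would not multiply that contribution, so your model could overpredict the benefit. Give activation its own term, equal to labeled minus vehicle macrophage capture of undecorated targets.

To support that term, stain for those markers after vehicle, Ac4ManNAda, soluble amantadine or adamantanecarboxylic acid (up to 800 µM), and ManNAc (2 mM), normalizing to vehicle. The soluble cages should reproduce some of the response, whereas ManNAc should not. A negative Griess assay offers no reassurance, because this activation produces no nitric oxide. Its mechanism is unsettled, so include 400 µM Ac4ManNAc and an endotoxin test too.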